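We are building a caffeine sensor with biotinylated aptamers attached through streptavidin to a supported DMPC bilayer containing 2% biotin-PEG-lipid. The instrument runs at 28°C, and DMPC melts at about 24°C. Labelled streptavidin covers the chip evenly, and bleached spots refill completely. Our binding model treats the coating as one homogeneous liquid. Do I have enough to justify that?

Most people would check the melting point and perhaps scan the bare lipid. Neither tests your finished sensor. Neutravidin binding can apparently induce gel nanodomains a few degrees above melting. These are too small to resolve optically, and anchors travel around them, so bleached spots still refill.

The most useful test is atomic force microscopy before and after coupling. Scan 3 µm fields at 28°C, add streptavidin in the liquid cell at your usual loading, wait an hour and rescan. If patches appear, see whether warming reversibly removes them.

Also prepare a DOPC reference with matching support, anchor fraction, protein loading and temperature, and scan it for protein clusters. Bleach both surfaces briefly with a uniform circular spot, and calculate D = 0.224w²/t from its radius w and the recovery half-time t. Reproducibly slower diffusion with full recovery suggests obstacles, although different lipids also differ intrinsically in mobility.

The evidence comes from neutravidin on one lipid pair, so your coating needs its own check. Until then, claim only connected fluid that may contain gel nanodomains.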